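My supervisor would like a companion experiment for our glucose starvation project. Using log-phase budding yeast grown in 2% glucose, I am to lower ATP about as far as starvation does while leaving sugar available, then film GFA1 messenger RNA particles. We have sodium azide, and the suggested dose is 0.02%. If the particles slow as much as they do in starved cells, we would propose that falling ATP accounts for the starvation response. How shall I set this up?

Most people would pipette azide into the flask, and that was my first thought. But in glucose-grown budding yeast, this slows GFA1 particles about twice as much as the same dose given after a sugar-free wash. It is the wash procedure that matches starvation's ATP drop of roughly 70%, and it gives only about half of starvation's slowing. Direct addition could therefore hand me a persuasive resemblance to starvation and the wrong conclusion.

These are my steps:

1. I will pellet log-phase cells and resuspend them in 1 mL of sugar-free medium.
2. I will wash four more times, using two 2-minute spins at 6000 rpm and then two 1-minute spins.
3. I will dilute one portion into 2% glucose medium with 0.02% azide at about pH 5.8. A control portion will go into the same medium without azide, at the same density.
4. After 30 minutes, I will image every 0.5 seconds for a minute.
5. I will fit the effective diffusion coefficient, K, and calculate slowing as 1 − K(treated)/K(control).

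Different acidification might be why the procedures disagree, though pH could just be a sign of differing azide uptake or shrinkage. Either way, my washed, azide-treated cells will lose about one unit of internal pH, so I will be changing more than ATP.

Before attributing the slowing, I need ATP from a luciferase assay, internal pH from the calibrated fluorescent sensor pHluorin, and cell volume. Acidification and shrinkage can each slow particles with little ATP loss. For an acidification control I will use 2–8 mM potassium sorbate for 30 minutes in pH 5.0 medium, remembering that higher doses also shrink cells more. For shrinkage with little pH change, I will use 0.4–0.8 M NaCl for 10 minutes.

I will use the wash procedure for every azide replicate and report it down to the spin times.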